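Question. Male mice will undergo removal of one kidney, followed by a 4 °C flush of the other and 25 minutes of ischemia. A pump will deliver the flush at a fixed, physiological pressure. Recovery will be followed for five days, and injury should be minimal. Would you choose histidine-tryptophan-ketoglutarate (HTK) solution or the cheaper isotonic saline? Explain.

Model answer. Pressure damage to such small vessels is the obvious fear, but the pump controls that.

The options share a temperature but leave different liquids in an organ without circulation. As cells run short of energy, they become less able to resist their surroundings, and cooling may not compensate. Saline offers sodium without buffering, which probably favours swelling. Choosing it could add injury that would be attributed to ischemia itself.

In male rats, cold saline before just 30 minutes of ischemia can cause worse and longer injury than the mild insult of warm clamping. It harms similarly at 4 and 15 °C, while HTK harms less, particularly at 4 °C. Even rat findings vary among laboratories, so in mice this is only a suspicion.

I would choose HTK at 4 °C and test it against saline with identical surgery, including shams and time-matched, unflushed clamps. If the suspicion holds, saline should give higher day 1 creatinine and more necrosis on days 3–5.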